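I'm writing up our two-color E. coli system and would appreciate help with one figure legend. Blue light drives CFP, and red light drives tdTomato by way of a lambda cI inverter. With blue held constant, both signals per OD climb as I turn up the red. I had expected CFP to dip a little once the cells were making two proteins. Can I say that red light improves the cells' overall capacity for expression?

Curves like these can arise because red light drains cI. The repressor is most plentiful when tdTomato is off, and it can hold down even an unconnected circuit. CFP would then recover as red increases, despite the added load.

Before claiming improved capacity, annotate each dose with its expected cI level and rerun the series using the same sensor without the inverter. If background-corrected CFP/OD flattens, write that the dependence is associated with the inverter. Avoid claiming direct repression, since published support is thin and this comparison neither matches burden nor tests DNA binding.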